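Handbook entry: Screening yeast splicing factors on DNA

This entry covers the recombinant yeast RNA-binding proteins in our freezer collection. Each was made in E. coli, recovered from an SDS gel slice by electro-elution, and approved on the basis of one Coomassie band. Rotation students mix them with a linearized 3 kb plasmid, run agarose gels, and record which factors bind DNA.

Assay every factor with and without RNase pretreatment before recording a weak or negative result. Host RNA can stay with a protein through SDS boiling and electrophoresis, hiding its ability to bind DNA.

1. Divide the stock. Give half RNases A and T1, starting at 0.5 and 20 units per 500 ng protein, and half buffer. Incubate for 30 minutes at 37°C. Omit DNase, which would attack the probe.
2. Spin the digest and check that protein stays in the supernatant, because RNA removal can precipitate it.
3. Look for residual RNA on stained agarose. Remove digestion products and check for an A260/280 near 0.5–0.7, since bound RNA may resist digestion.
4. If either check fails, try anion exchange or on-column 4–8 M urea washes followed by refolding. Their effect on DNA binding is untested, so repeat the comparison.
5. Titrate 0.1–0.8 µg of each half against 10–15 ng plasmid to reveal any masking.
6. Run plasmid alone, plasmid with each carried-over RNase dose, and both halves without plasmid. RNase A and contaminating DNA can each imitate binding.

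Record a positive when free plasmid disappears progressively and no control explains the shifted band.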